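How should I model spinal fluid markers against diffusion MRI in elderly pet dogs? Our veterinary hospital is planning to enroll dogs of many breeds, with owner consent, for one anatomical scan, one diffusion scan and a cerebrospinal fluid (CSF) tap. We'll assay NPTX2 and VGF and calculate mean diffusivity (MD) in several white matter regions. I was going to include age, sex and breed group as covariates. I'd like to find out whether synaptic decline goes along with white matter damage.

What stands out is that you are pairing a CSF concentration with MD in animals whose ventricles will vary a great deal with age and breed.

In middle-aged and older people without dementia, lower NPTX2 and VGF accompany higher MD, but those associations weaken once ventricular volume is modeled, and most stop being significant. Restricting voxels to fractional anisotropy above 0.25 doesn't protect against this, and the customary covariates don't uncover it. That is human evidence, so treat it as something to test in your dogs. Don't assume breed group covers it.

1. On each anatomical scan, measure total ventricular volume and intracranial volume. Inspect the outlines, particularly if the software was built for humans.
2. Regress ventricular volume on intracranial volume. Divide the residuals by their standard deviation and call the result V. This expresses how large the ventricles are for that size of head.
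3. For every protein and region, fit MD on protein, age, sex and breed group.
4. Fit it again with V included. Keep the same dogs in both fits, so that missing scans can't explain a difference.
5. Present both protein coefficients with their confidence intervals. When the first is clearly nonzero, also give 1 − (coefficient with V / coefficient without V).

Look at how far the coefficient moves. If the adjusted interval stays away from zero, you have an association beyond ventricular size, although CSF outside the ventricles could still contaminate voxels. If the coefficient drops and the interval crosses zero, say you can't separate it from ventricular enlargement. If it stays about the same with an interval crossing zero, call it imprecise.

A drop could come from protein dilution together with fluid in the voxels, or from real degeneration affecting everything at once. These regressions won't tell you which. Put both sets of estimates in your main table.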